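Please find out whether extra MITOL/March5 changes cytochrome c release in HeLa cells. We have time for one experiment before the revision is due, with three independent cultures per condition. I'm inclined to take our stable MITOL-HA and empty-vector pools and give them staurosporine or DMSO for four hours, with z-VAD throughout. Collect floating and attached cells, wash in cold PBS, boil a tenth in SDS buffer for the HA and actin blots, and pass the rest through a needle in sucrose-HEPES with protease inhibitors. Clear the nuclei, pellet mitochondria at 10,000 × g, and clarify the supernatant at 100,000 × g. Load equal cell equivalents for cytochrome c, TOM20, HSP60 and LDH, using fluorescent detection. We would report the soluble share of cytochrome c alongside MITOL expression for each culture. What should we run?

With only one attempt, I need both the release measurement and the MITOL measurement to be readable. The release side looks sound. Cytochrome c leaves mitochondria upstream of caspases, so z-VAD should allow release while keeping the cells from disintegrating, and collecting floaters avoids losing the most affected ones. Four hours of staurosporine is a reasonable time to catch partial release in HeLa cells. The needle could rupture mitochondria, but the DMSO samples and soluble HSP60 would reveal that, while TOM20 reports membrane carryover and LDH shows how completely the cells were opened.

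I am less comfortable with boiling the aliquot for the HA blot. MITOL is a small protein with four membrane-spanning segments, and proteins that hydrophobic can aggregate when boiled in SDS, then smear or stay in the well. Actin would run normally, so the blot could look properly loaded while showing little or no MITOL-HA. I might then conclude that the pool had lost expression, or report differences between cultures that really came from heating. I am not certain this construct will aggregate, but the damage is hard to reverse, and the plan boils my only whole-cell sample.

Uneven expression within a stable pool could also dilute an effect. That would limit what I can say about a negative result, but pools avoid clonal quirks, and it is no reason to rebuild the lines before the deadline. It does make a trustworthy HA blot more important.

I will run the experiment as proposed, except that the whole-cell tenth will not be boiled. I will lyse it in reducing SDS buffer with protease inhibitors, shear the DNA by brief sonication, and warm it at 37 °C for 30 minutes before loading. The fractionation stays the same, and I will report each culture's soluble share of cytochrome c beside its HA-to-actin ratio.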